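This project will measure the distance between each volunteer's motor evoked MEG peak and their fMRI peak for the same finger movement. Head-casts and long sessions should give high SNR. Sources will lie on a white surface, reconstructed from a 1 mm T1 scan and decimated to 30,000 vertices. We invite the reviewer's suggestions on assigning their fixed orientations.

Review: The distance will depend on an input that cannot be observed and must be borrowed from anatomy. With such inputs, choosing which structure to borrow from can matter much more than rendering it precisely, because small corrections vanish below the resolution of the data.

The natural move here would be to take white-surface normals and repair the effects of decimation. Yet full-resolution or patch-averaged normals lie only about 10° from the unrepaired ones, and should not be expected to raise model evidence, probably because MEG needs about 15°. The applicants might then think orientation dealt with, and attribute a gap between MEG and fMRI to physiology, when orientation methods alone can shift peaks by 5–14 mm.

I recommend white-to-pial link vectors. They lie about 25° from the normals and, on limited evidence, fit better, although fit does not prove anatomical truth. Reconstruct the surfaces with one-to-one correspondence, decimate one, and apply its vertex selection and triangles to the other. Orient each white source towards its pial partner and recalculate the lead fields. Report the free energy difference from decimated normals, taking more than 3 as support, and give the distance to the fMRI peak under both models.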